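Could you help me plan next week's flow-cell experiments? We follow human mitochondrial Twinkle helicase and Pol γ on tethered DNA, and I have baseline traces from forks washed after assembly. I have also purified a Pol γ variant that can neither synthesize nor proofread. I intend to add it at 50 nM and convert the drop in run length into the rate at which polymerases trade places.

Allow for there being no drop. The variant might bind Twinkle and prolong its activity, which could conceal exchange or even lengthen runs. Whether this happens with your proteins needs testing, so I would work in this order.

1. Record washed forks with no added polymerase, 50 nM active enzyme and 50 nM variant. Give this most of your time. Shorter uninterrupted runs with variant than with active enzyme point to exchange. A shared increase over baseline points to a structural benefit.
2. Record Twinkle alone, with and without variant, and see whether it unwinds farther. Use its unwinding speed to recognize events that involve no synthesis.
3. Search the variant traces for restarts. With no active enzyme in solution, these indicate that the original polymerase stayed through the pause.
4. Assemble with variant and offer active enzyme. Failure to rescue argues against trading places.
5. Follow bulk products under saturating variant. If they grow normally and halt near your baseline total length, the variant probably enters only after Pol γ departs.

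Report any absence of displacement as applying to the leading strand at the concentrations tested.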